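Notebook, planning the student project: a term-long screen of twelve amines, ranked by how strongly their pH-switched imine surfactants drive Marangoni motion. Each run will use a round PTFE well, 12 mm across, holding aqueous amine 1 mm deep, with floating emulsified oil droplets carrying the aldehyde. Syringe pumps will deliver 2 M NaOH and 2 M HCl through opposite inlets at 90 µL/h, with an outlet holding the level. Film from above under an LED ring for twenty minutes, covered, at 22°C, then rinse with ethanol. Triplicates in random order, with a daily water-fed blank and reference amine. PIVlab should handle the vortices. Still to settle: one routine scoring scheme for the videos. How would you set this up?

Before choosing a score, I want to know what the well contains while it is being filmed. It holds about 113 µL, and the two pumps add 60 µL in twenty minutes, with the same volume leaving. Neither feed contains amine, so, assuming good mixing, roughly 40% of the starting amine washes out. Meanwhile, the acid and base become salt, reaching roughly 0.4 M. That could change imine solubility, partitioning into the oil and surface activity differently for each amine. A whole-video average might therefore rank tolerance of salt and dilution as much as driving strength. At five minutes, the rough figures are a milder 12% loss and 0.1 M salt.

The feeds can also move liquid without any surfactant. Both are denser than water, and their neutralisation releases heat, so buoyancy and surface tension gradients could produce vortices. The water-fed blank captures pumping but neither of these effects.

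The droplets are both reagent and tracer. They may shrink, merge or leave through the outlet, particularly with an effective amine, making late PIV unreliable. That also favours early scoring. Evaporation worries me less because the well is covered, and LED heating should be small. Ethanol rinsing, random order and the daily reference should deal reasonably with carryover.

I would keep the apparatus and make two changes. First, score mean droplet speed in PIVlab over one fixed early window, provisionally minutes one to five, using only droplet-containing regions away from the ports. Confirm with the reference amine that motion is established by then, and freeze the settings. Second, make the daily blank an amine-free run with droplets and the real acid and base feeds, reporting each score against it and the reference. I am fairly confident that the composition drifts substantially, though less sure how much it would reorder the amines.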